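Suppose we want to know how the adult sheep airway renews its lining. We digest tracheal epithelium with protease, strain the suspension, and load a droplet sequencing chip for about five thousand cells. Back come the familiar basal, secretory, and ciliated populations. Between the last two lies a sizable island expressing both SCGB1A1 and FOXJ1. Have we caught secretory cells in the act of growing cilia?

The standard move is to filter out the few percent of doublets the manufacturer predicts and trust the remainder, but that prediction covers only strangers meeting in a droplet. Secretory and ciliated cells begin sealed together. When epithelial neighbors stay attached, doublet estimates can approach a third of barcodes, and a sorter won't reliably save you. Nor should scarce epithelial-immune mixtures comfort you, since those cells share no such seal.

So build the artifact yourself. Within one sample, before any trajectory analysis, take the mean normalized secretory profile and the mean ciliated profile, add them, and halve. Does your island correlate with this blend at 0.99 or higher, beating each parent alone? That is a rule of thumb, so ask three more questions. Does the island have more UMIs and genes than both parents? Does it lack distinctive markers? Does DoubletFinder, told to expect 20%, pile its calls there?

Four yeses mean you exclude it as putative doublets and say so. Ordinary counts or unique genes, including proliferation genes, mean you keep it. Airway cells really can make this transition, so stain sections for both programs in one cell before naming your island.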